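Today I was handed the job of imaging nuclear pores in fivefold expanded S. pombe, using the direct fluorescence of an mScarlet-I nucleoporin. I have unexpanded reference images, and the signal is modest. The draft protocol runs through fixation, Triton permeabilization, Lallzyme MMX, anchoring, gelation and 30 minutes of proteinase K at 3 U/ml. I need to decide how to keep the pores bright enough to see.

My first impulse is to add PMSF to the Lallzyme, since it carries some protease that could attack the tag. But I also need enough protein cut for the cells to swell, and my proteinase K dose is barely sufficient. The two digestions appear to add up to one dose of proteolysis. If I block the first, I risk nuclei that stay small or stretch unevenly. I will leave it active.

Where else can I save signal? The early Triton can go, because it costs fluorescence and may give Lallzyme easier access to the tag. I will also put 0.05% fresh glutathione in the gel to scavenge radicals. Even so, I should expect to lose about half the brightness.

The 3 U/ml must be real activity, so I will assay our stock on casein and divide the target dose by its active fraction.

The mechanism is only inferred, so I will check my own cells. Both their widths and their nuclear diameters should reach about five times those in my reference images.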